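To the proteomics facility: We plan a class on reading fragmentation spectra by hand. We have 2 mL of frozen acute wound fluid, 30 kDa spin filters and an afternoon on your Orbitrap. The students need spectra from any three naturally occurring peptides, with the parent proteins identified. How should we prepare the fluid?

Reply: You will be keeping only one side of a separation, which can skew a sample when some components travel less readily than others. Retinas, for instance, lose their sparse edges during dissection, so the remainder overstates cell density. Likewise, wound fluid filtered in urea alone gives an impoverished peptide profile, probably because some peptides cling to retained proteins or the membrane.

That matters only if the survivors must represent the whole. Yours needn't, since any three will do, and those that pass are genuine.

Use ordinary urea filtration. Mix 100 µL of fluid with 300 µL of fresh buffered 8 M urea, wait 30 minutes, and spin for 30 minutes at 14,000 g. Acidify and desalt the filtrate, and we will run it undigested.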